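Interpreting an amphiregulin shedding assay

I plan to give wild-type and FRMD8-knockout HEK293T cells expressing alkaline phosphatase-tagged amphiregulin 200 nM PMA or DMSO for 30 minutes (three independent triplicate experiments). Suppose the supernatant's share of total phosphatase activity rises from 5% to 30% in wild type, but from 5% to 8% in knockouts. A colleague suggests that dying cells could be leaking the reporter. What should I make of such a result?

The reporter begins the assay anchored in the membrane, with its phosphatase domain facing the medium or the lumen of the secretory pathway. Within minutes of PMA addition, protein kinase C signalling activates ADAM17, which cuts the amphiregulin stalk and frees the enzyme. Over the rest of the half hour, the cell may change shape and product accumulates, but 200 nM PMA is not expected to kill HEK293T cells in that time. They should still be alive and signalling when the medium is collected.

Even a dying cell would release this reporter poorly. A punctured membrane lets out soluble cytosolic enzymes, whereas uncleaved amphiregulin stays attached to the cell or its fragments. To explain the result, death would have to deliver an extra quarter of all the reporter into the medium within 30 minutes, only with PMA, and largely sparing the knockouts. That would require conspicuous destruction of the monolayer. The matching 5% baselines also show that washing, medium changes and vehicle cause little release in either line.

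A related possibility is that loosely attached cells lift off during treatment and are pipetted across with the supernatant. This could add a few percentage points, which matters for the small knockout response, but is very unlikely to produce a reproducible 22-point gap between genotypes. Briefly spinning the medium removes such cells.

The result should therefore be read as a strong shedding defect. PMA releases an additional 25% of the reporter in wild type and only 3% in knockouts, a reduction of nearly 90%, and expressing release as a share of the total allows for differences in expression. FRMD8 is needed for most PMA-stimulated amphiregulin shedding in these cells, consistent with reduced ADAM17 function, although the assay does not distinguish less surface protease from poorer activation. Leakage is not a credible explanation.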